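A faint ApoE band from culture medium invites the conclusion that cells secrete little of this lipid carrier. Yet the antibody WUE-4 detects it poorly when it carries sialic acid sugars, possibly because they cover its site. Removing them strengthens the band.

Similarly, nerve terminals can look emptied of alpha-synuclein where that protein is aggregating, while a second antibody still finds it. Aggregation possibly conceals the first antibody's site. In both cases, poor recognition passes for absence.

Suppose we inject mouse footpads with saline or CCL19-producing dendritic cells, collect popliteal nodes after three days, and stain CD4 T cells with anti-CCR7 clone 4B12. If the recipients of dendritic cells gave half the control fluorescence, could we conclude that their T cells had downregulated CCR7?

Again, one site reports on a protein whose surroundings differ, and whichever group has more sites covered will read low. Here the cover would be chemokine, so cells retaining their receptors could be mistaken for effectors preparing to leave.

Bound CCL19 can block 4B12, though laboratories report mixed results, so test this before concluding anything. Unlike the sugars, chemokine comes off without an enzyme. Give half of each sample 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl, and mock-wash the rest. Neutralise, wash twice and stain. If the dim group rises to match washed controls, report probable occupancy. If a gap persists, investigate internalisation and reduced synthesis.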